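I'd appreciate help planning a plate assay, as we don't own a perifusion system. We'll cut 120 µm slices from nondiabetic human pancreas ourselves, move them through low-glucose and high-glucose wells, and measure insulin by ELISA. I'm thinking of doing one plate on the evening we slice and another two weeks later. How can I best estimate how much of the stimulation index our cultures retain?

Move your first plate to 24 hours after slicing, and keep the tissue in culture until then. In perifusion, slices like yours give a lower index on the day they are cut than a day later, so starting from that value overstates retention. You are taking the same ratio from the same tissue, and should expect the problem in wells too.

Prepare both plates identically. The perifusion washout is 60–90 minutes in Krebs buffer with 3 mM glucose at 37 °C plus a 90-minute flush, which you could adapt using repeated buffer changes. Don't count on extra washes to stand in for the rest.

Show the absolute insulin from both glucose conditions next to each index, so readers can see what changed. Avoid attributing any early rise to recovery from stress, as declining leakage could also explain it.

With spare tissue, you can check the effect in your format by assaying neighboring slices from several donors on both days, in replicate. For your main result, divide each donor's two-week index by their 24-hour index.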